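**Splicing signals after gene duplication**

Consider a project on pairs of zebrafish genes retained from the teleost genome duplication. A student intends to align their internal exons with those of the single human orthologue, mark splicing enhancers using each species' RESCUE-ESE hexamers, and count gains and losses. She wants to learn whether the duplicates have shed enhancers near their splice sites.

Changing lists can create an apparent gain or loss in identical sequence. Moreover, the zebrafish hexamers, mostly rich in C and poor in A, favour amino acids avoided at zebrafish boundaries, despite those boundaries' mammal-like trends.

The student should first inspect each list's base composition and rank-correlate its amino acid representation with each amino acid's usage-versus-distance trend. Agreement gives a clearly negative value. As the fish list disagrees, she should score all three genes with it and again with a common set, starting with the shared motifs. Losses that depend on the list should be reported both ways as unresolved.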